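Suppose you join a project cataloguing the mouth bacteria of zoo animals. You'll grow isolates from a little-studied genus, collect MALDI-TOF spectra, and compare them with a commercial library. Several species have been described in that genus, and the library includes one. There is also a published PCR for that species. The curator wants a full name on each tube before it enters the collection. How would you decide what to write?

Write the genus followed by "sp.", and sequence before you add anything more. A high score tells you that your spectrum resembles an entry. It doesn't tell you that the neighboring species would score badly.

We know this matters in *Streptobacillus*. On Bruker's DB 5627 library, where *S. moniliformis* stands alone, one sister lineage can clear the 2.0 threshold. True members are named correctly and distant relatives fail, so everything looks healthy. Supposedly specific PCRs can amplify the relatives as well. Even there, results differ between laboratories, and whether the problem extends to your zoo genus is an open question. Treat it as something to check for.

Start with nearly the whole 16S gene and compare it with type strains. In *Streptobacillus*, that means about 1,480 bases, with members at 99.8–100% and sisters around 98–98.6%. Notice that a 97% cutoff would lump them together. Your genus may have different margins.

Now join the sequences of *groEL*, *recA* and *gyrB*, or the accepted housekeeping genes for your group. Build a maximum-likelihood tree with 100 bootstraps, including type strains and confirmed isolates, and see which cluster yours joins. If that is unclear, calculate genome-wide average nucleotide identity against the type strain, both ways. The species boundary lies at 95–96%.

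To test your own instrument, take several high scorers through this alongside a confirmed control. Agreement supports those particular names, but it can't show that the library would turn away a sister. An isolate that falls in a different species cluster, while the control behaves, exposes a misidentification without explaining it.

Could you use a dendrogram of spectra to flag outliers, or add your own entries? Both are worth trying, but neither is a proven fix, so validate them on independent isolates. Until then, give a tube its species name only when the sequences support it.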